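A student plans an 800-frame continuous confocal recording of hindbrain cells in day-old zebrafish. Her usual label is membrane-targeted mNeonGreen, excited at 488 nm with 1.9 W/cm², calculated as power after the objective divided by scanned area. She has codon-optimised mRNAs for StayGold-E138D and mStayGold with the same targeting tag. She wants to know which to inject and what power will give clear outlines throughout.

**1. Can she lower the power once she switches?**

No, she would lose signal. Both proteins bleach more slowly than mNeonGreen, but neither offers extra brightness here. mStayGold is about level with it, and E138D reaches about half, so E138D looks faint even at unchanged power.

**2. How can she confirm this in her embryos?**

She should inject each green mRNA, including mNeonGreen, together with membrane-targeted mScarlet3 mRNA at the one-cell stage, at 40 pg apiece. After imaging at identical settings, she subtracts each channel's laser-off background, divides mean green by mean red, and compares embryo averages. The red channel accounts for the volume injected.

**3. What should she use for the recording?**

E138D gives comparable images at 3.9 W/cm² and still outlasts mNeonGreen. She could expect roughly half the signal or more to remain at the end, though that estimate has little replication and is worth checking in a trial movie. She would also need to watch embryo health. Her better choice is mStayGold at 1.9 W/cm², once its ratio is confirmed to match.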